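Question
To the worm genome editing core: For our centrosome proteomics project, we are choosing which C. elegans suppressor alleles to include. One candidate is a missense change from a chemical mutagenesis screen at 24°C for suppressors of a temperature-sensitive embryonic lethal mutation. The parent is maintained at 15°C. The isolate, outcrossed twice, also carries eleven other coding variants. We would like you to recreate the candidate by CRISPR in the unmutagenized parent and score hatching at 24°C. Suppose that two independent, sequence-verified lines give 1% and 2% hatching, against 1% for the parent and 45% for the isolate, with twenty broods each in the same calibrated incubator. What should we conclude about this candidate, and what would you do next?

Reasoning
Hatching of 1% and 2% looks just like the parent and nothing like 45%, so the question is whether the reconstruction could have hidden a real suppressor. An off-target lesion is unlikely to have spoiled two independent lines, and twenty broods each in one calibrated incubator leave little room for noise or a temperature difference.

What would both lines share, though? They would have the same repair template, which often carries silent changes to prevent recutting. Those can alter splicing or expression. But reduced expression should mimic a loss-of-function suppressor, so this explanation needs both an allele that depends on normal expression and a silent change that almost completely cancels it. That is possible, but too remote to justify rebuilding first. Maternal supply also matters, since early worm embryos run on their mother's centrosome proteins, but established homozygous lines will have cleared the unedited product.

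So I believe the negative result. It applies, however, to one background at one temperature, and I should ask how much improvement that assay could overlook. An embryo with nearly enough function scores as dead, just like one with very little. With the parent at 1%, there may be room for a useful gain that hardly moves the count. The isolate had to survive at 24°C to be found at all, and choosing survivors through two outcrosses would have retained any variants that helped it over that threshold. The candidate could therefore be a passenger, or a partial suppressor that has lost its helpers.

Temperature gives us a cheap way to separate these with the lines already made. Slight cooling should return some function to the mutant, standing in for the missing help. A partial suppressor should then begin to hatch well before the parent does, whereas a passenger should follow the parent's curve. Large steps could jump from all dead to all alive and hide the difference.

Do not reject the candidate on these numbers. I would next run the parent, isolate and both edited lines side by side at 24, 23.5 and 23°C, extending downward until parental hatching clearly rises. Alongside that, revert the change in the isolate to test whether it is needed there. Decide on the proteomics once those results are in.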